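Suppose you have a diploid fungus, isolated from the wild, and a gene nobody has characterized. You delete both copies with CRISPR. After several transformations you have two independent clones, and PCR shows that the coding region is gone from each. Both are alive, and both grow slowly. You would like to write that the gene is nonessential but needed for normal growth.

You cannot yet claim either. Editing can make much of a chromosome homozygous, and if only such cells survive the deletion, every clone you pick will share that loss of heterozygosity, or LOH. Your PCR will look perfect, while thousands of newly homozygous variants could be causing the slow growth.

So sequence the immediate parent, both nulls, and controls made the same way, including single-allele deletions. At every site heterozygous in the parent, plot alternate reads over total reads along the chromosome. A run that leaves 0.5 for 0 or 1 is LOH. Then estimate copy number in 500-base windows as twice the window depth over median nuclear depth. Two means the LOH is copy-neutral, and one means DNA was lost.

Now compare strains. LOH equally common in controls points to your procedure. LOH only in nulls, especially with the same haplotype retained, suggests selection, though two clones can match by chance.

If the nulls keep the parent's heterozygosity and are otherwise clean, call the gene dispensable under your conditions. If both have large tracts, essentiality in the parent remains open and the growth defect is confounded.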